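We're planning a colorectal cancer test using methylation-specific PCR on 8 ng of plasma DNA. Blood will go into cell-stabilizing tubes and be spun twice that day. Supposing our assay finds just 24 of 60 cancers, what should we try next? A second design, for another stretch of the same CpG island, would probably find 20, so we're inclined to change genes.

Dilution by DNA from burst white cells is the usual suspect, but your tubes and prompt spinning make it unlikely.

Look instead at how few target molecules each reaction gets. Tests that depend on separate rare fragments can miss different samples, so even a weaker test can add detections. In low-input urine DNA, assays on one island often find different patients, probably for this reason. Plasma tumor DNA is also sparse and broken, so I suspect that changing genes would waste a useful partner assay.

Forecast the pair first. Independence gives 24 + 20 − (24 × 20)/60 = 36. Retaining 70% of that gain, a rough starting value from urine, gives about 32. Then test whether it holds in plasma by running both short amplicons, preferably on opposite strands, on patient and control specimens. Count either signal as positive. Expect false positives to build up as well, and keep the second design only if its additional cancers outweigh them.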